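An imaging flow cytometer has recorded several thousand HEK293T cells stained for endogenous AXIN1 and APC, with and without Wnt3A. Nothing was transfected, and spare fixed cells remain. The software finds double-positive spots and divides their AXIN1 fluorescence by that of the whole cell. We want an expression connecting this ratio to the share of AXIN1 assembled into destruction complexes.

Resident adenoviral E1B-55k gathers even endogenous AXIN1, APC, DVL2 and tankyrase, typically into one 1–4 µm perinuclear aggregate. Total fluorescence therefore sums aggregate, other foci and diffuse signal:

T = A + F + D.

The software reports (A + F)/T, overstating the share in candidate complexes by A/T. Position cannot identify A, so co-stain E1B-55k, fill its mask, and sum AXIN1 in overlapping spots. Report A/T, F/T and D/T separately, remembering that D may contain unresolved complexes. Labs see these bodies inconsistently, so measure A yourself, then confirm conclusions by knockdown and in E1B-55k-free cells.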